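A legume biologist naturally assumes that a pink root nodule contains symbiotic bacteria. Yet chickpeas treated with cytokinin, a plant hormone, can form uninfected swellings that also become pink with age. The pigment is unknown, but scoring by colour adds these structures to the infection count.

A worm geneticist may similarly trust the pgp-12 promoter to act only in the excretory cell. Other embryonic tissues use it too, and could supply a rescue credited to that cell. Each rule of recognition has been stretched beyond the circumstances that justified it.

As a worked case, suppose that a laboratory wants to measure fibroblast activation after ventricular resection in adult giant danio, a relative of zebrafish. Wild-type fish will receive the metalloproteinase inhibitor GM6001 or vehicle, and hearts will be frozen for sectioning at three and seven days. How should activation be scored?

Any conventional marker would be entering a new species, where unrelated cells may display it. The mammalian favourite, Acta2, is the counterpart of the colour and the promoter, and could credit fibroblasts with another population's response.

Zebrafish strengthen that suspicion. After resection, their fibroblasts induce postnb and fn1a/b without detectably inducing acta2, while the additional Acta2-positive cells under GM6001 lack a col1a2 fibroblast reporter. Whether giant danio behave alike needs testing.

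With wild-type fish, identify fibroblasts by in situ hybridisation for col1a2 and tcf21, using fli1a to distinguish endocardium. Co-stain for Acta2, exclude vessels, and determine what share of positive cells are fibroblasts. A low share would confirm the concern. Score activation from fibroblast abundance and postnb and fn1a/b expression against uninjured hearts, and call no cell "myofibroblast-like" on Acta2 alone.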